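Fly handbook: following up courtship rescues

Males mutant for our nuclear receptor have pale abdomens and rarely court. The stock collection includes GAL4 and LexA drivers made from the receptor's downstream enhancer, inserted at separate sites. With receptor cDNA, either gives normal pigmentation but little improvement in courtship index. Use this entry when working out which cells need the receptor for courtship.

1. Film males carrying each driver alone before searching for other cells. Use an intact receptor background, no effector and the rescue copy number, alongside matched driverless males. A gene's own enhancer fragment can depress a behavior while leaving pigmentation untouched.

2. Suspect the fragment if both lines court poorly. Swapping activator and site preserved it, so the second failure was no independent confirmation. Another enhancer in the same vector and site helps exclude the backbone.

3. Plot rescues beside driver-only males as well as wild type. A driver that lowers courtship can hide a complete rescue.

4. Repeat rescue and knockdown using an unrelated enhancer, with the suspect fragment absent. This is the decisive experiment. First verify that the new driver overlaps the candidate neurons and leaves courtship normal. Full rescue and a matching knockdown defect point to its cells, so check which express the receptor.

5. Keep interfering lines out of courtship intersections, which would inherit their effect.

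6. If the original drivers prove harmless, investigate coverage, timing, dose, isoform and background. Evidence for interference is narrow, so let the controls decide.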